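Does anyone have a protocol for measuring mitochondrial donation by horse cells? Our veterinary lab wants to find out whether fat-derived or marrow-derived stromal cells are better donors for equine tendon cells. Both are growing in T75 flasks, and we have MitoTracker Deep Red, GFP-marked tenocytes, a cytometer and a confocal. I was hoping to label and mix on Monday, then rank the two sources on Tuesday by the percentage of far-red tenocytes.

Label on Monday, but wait until Tuesday to mix. Stained cells release MitoTracker long after the dye outside them has been rinsed off. Tenocytes collect it in their own mitochondria, so your apparent best donor could simply be the leakiest one. About a day in clean medium is the most important part of this procedure.

1. Cover each attached donor culture with 10 mL of complete medium containing 100 nM dye for 20 minutes at 37°C.
2. Give it a thorough PBS rinse and five 10 mL washes with growth medium.
3. Add 12 mL of dye-free medium and incubate for 24 hours. Overnight is the minimum, and the timing should be identical for both sources in every run.
4. Remove the medium, rinse with PBS, trypsinize, neutralize and spin. Wash the pellet twice, using 10 mL of medium each time.
5. Count the cells and start with one donor per tenocyte.

In every run, also place each donor preparation above tenocytes in a 0.4 µm insert for the whole co-culture period. Your background is the percentage of positive tenocytes there minus the percentage with unstained donors.

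The 24-hour figure comes from microscopy with one dye and a few cell types, so test it for horse cells. Try rests of 1, 6, 16 and 24 hours on your cytometer, which may pick up fainter leakage. Pick one that gives both sources near-zero background and no shift in tenocyte median fluorescence. Donors must also stay bright, since division dilutes the label.

Dye might still cross at cell contacts. Use confocal stacks to find discrete labeled mitochondria inside tenocytes, and time-lapse imaging to see them move. An evenly stained network points to leakage. Before settling on a tissue source, confirm the ranking with a mitochondrially targeted fluorescent protein.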